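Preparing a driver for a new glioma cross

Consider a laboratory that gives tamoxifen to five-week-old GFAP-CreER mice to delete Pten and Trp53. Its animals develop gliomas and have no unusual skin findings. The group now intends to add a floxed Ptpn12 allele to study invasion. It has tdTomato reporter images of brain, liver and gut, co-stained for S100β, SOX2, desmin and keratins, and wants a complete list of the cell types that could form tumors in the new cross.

The list must be tested against endothelium, which none of these stains identifies. A GFAP-CreER transgene can recombine in a small minority of cutaneous endothelial cells, easily mistaken for glia running beside vessels. Pten/Trp53 deletion does not betray them, because it produces no vascular skin lesions. With Ptpn12 also gone, that minority can be sufficient for almost fully penetrant angiosarcoma.

Begin by inducing reporter animals at five weeks with the intended doses, leaving some littermates uninduced. Take the brain and survey the remaining organs. Include head, extremity and perianal skin, the favored tumor sites, and the mediastinum, an occasional one. Cut sections regardless of visible fluorescence.

The decisive work is at the microscope. Stain every tissue for CD31 alongside the expected markers, starting with skin, and distinguish lymphatics with PROX1. Select vessels by CD31 alone, then examine their lining for tdTomato. Browsing for bright reporter signal draws the eye to abundant populations and away from rare ones. Resolve close contacts with glia or pericytes using confocal stacks and nuclear ERG.

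At each site, divide labeled endothelial cells by all endothelial cells scored, sampling across sections and animals to allow for clustering. When none of N cells is labeled, the 95% upper limit is approximately 3/N. Thus 300 cells exclude only 1%, whereas 3,000 exclude 0.1%.

Where labeling is present, pair CD31 with Cre, or with β-galactosidase if the transgene carries it, to assess ongoing expression. Schedule inspections for dark skin lesions, which may end an animal's follow-up before glioma appears. Examine any vascular mass histologically and verify recombined alleles by PCR. Malignancy with CD31 but without PROX1 supports angiosarcoma, and repeating the deletion with an endothelial driver tests its origin.

This behavior is known from a single, mainly FVB line. Other lines, backgrounds and induction ages require their own counts, and labeling alone does not predict tumors.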